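On the day it is cut, a slice of human pancreas gives a weaker insulin response to glucose than it will after a day's rest. Cutting stress is the probable reason. Anyone using the fresh slice as a baseline underrates the donor and overrates later cultures.

Primary blood vessel cells often express plasmids feebly, and extra DNA is an unreliable cure. They probably recognise the DNA as foreign and suppress the introduced gene. In each case, a disappointing result seems to arise from the cells' reaction to the procedure itself.

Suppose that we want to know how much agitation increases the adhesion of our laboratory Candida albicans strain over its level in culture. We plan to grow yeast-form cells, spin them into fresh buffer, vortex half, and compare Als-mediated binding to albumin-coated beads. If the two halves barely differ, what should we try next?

Both halves are handled before the comparison starts. Like the fresh slice, the control may already be displaced, and harder vortexing, like extra DNA, would leave that problem in place. Here the control would probably read high, hiding part of the response. Unlike slices, yeast have no established recovery period.

Pelleting and gently resuspending Als5p-displaying S. cerevisiae once can raise binding about 1.7-fold. C. albicans also responds to vortexing, but its response to pelleting needs testing:

1. Grow at least two cultures in buffered medium suitable for the assay.
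2. In that medium, prepare triplicates of untouched cells, spun and resuspended cells, and spun cells vortexed for one minute at 2,500 rpm.
3. Shake with beads at 170 rpm for at most ten minutes.
4. Divide each result by untouched binding.
5. Assay directly from culture unless spun cells match untouched ones.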